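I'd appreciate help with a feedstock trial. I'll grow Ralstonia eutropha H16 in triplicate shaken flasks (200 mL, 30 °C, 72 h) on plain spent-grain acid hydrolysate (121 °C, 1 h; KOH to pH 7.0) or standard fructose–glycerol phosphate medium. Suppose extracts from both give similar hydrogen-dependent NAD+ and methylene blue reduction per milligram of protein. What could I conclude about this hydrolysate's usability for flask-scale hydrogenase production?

You could conclude that this hydrolysate, neutralized and otherwise untreated, is usable for producing active hydrogenase in flasks, with specific activity similar to that obtained in the standard medium.

The two assays measure what you need. Hydrogen-dependent NAD+ reduction reports the soluble hydrogenase, while methylene blue reduction is the usual assay for the membrane-bound enzyme when performed on membranes. In unfractionated extract, both enzymes can contribute to dye reduction. Activity requires expression, nickel and iron uptake, and assembly of the active site, so similar values mean that the hydrolysate supports all of these. The comparison is also a demanding one, because fructose–glycerol medium is designed to derepress the hydrogenases as cells shift to slow growth on glycerol.

Spent grain is rich in protein, so one might wonder whether carryover distorts activity per milligram. Harvesting and washing the cells removes dissolved material, and any grain protein left would lower the apparent specific activity, so it could not make a poor culture look good. Reducing compounds from the hydrolysate would likewise not explain a rate that depends on hydrogen. Any furfural or phenolics formed during hydrolysis would evidently have been too dilute to prevent active enzyme from being made.

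How much enzyme you obtain per flask is a separate quantity. Wild-type H16 does not normally grow on glucose, xylose or arabinose, the main sugars released from spent grain, so it will probably rely on organic acids and amino acids and may reach a different biomass. Record the total protein recovered from each 200 mL culture and multiply it by the specific activity. You can then report units per litre alongside units per milligram, with the spread across the three flasks, and calculate how much hydrolysate would replace a litre of standard medium.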